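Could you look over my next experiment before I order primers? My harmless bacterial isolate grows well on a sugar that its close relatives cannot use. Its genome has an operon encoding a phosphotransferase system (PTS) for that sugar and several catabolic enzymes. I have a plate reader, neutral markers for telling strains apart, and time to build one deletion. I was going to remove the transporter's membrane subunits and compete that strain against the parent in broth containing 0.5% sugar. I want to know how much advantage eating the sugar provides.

Spend your one deletion on the first pathway-specific enzyme after uptake that has no likely substitute. Write out the pathway, search the genome for anything else that could perform each reaction, and remove your chosen gene in frame to preserve expression of its neighbors.

PTS transporters overlap in specificity, so your proposed mutant might keep eating and hide most or all of the advantage. With L-sorbose, E. coli can grow without the membrane subunits SorAM, whereas losing the reductase SorE stops that growth. Entry through other PTS transporters is the probable explanation, but the evidence is narrow, so validate your own strain.

1. Wash the cells and give them the sugar as their only carbon source, including parent and no-carbon controls. Watch for about 72 hours, since slow use may take two days to show.
2. Grow each strain in broth with and without sugar, and calculate R = area under the growth curve with sugar / area without. Judged against replicate variation, a mutant R near one suggests a clean block. A higher value, especially with acidification, suggests continued use. A lower value means inhibition, possibly from trapped sugar phosphate, which would make the nutritional advantage look too large.
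3. If you find inhibition, try a dilution series down from your 0.5%. Look for a concentration that still helps the parent and leaves the mutant unharmed.
4. Check that the mutant grows normally on glucose and that supplying the gene again restores growth on your sugar.
5. Compete the strains in broth with and without sugar. Divide the final mutant-to-parent ratio by the starting ratio to get the competitive index, which should be near one without sugar.

If no useful concentration avoids inhibition, describe the mutant's disadvantage as the combined effect of lost nutrition and sugar sensitivity.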